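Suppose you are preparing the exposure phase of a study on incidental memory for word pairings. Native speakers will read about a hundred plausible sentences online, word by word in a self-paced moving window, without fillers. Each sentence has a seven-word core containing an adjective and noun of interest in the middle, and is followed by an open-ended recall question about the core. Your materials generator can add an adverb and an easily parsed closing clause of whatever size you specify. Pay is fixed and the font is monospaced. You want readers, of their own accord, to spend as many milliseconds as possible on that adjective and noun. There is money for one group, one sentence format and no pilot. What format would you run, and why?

Your readers are paid a fixed sum for about a hundred sentences, so every extra second lowers their hourly rate. What holds them back is the recall question. The format should make careful reading feel worthwhile while offering little reason to tap ahead.

A closing clause looks attractive because it delays the question, which might encourage stronger encoding. But it arrives after the adjective and noun, so any benefit requires readers to slow down in anticipation. An easy clause that is never tested gives them little cause to do so. They could just as well rehearse the core while tapping through the ending, which puts the milliseconds on the wrong words.

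Meanwhile, a moving window shows the sentence's length in advance through its masks. A long row of dashes announces more work, and I would expect people to respond with a faster rhythm from the start. With only seven words, the end is visibly close and nearly everything could be asked about.

An adverb might spill some processing onto the adjective, but an easy one should add little, and readers tend to accelerate as a sentence proceeds. The usual reason for a closing buffer is to separate spillover from sentence wrap-up, which matters for measuring a reading effect but does not lengthen exposure. Monospacing leaves the targets the same width in every format. Having no fillers will encourage speeding with practice whichever you choose, and predictable padding would probably make that worse.

I would run the bare seven-word core, with no adverb and no closing clause, followed immediately by the recall question. As one precaution, spread the questions across the core's content words, so readers cannot learn to skip positions or single out the pairing. I am moderately confident that this will give the longest times on your adjective and noun, although it is a forecast about reader strategy and the advantage per word may be modest.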